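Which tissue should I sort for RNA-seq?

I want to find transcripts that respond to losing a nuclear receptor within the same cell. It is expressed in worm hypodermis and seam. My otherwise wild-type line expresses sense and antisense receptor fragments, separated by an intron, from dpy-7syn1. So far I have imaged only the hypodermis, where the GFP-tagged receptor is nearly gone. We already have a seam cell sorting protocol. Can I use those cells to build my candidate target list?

Image the tagged receptor in the seam before sorting anything, and expect it still to be there. Although worm RNAi is systemic, a hairpin like yours can strongly silence the hypodermis without visibly affecting its neighbor. Your dpy-7syn1 driver also avoids the native promoter's weak activity in dividing seam cells.

If the seam retains the receptor, unchanged transcripts there could be real targets, while changed ones could be responses to an altered hypodermis. Your list would mislead you in both directions.

At your harvest stage, choose a separate exposure for each tissue using non-carrier siblings, avoiding saturation. Apply those settings to carriers and classify each animal's signal as absent, reduced or unchanged. This check matters because sparing is thinly documented, modest knockdown remains possible, and reports of spread are mixed.

If the seam stays bright, profile hypodermal material, such as sorted nuclei. To use your existing protocol, rebuild the hairpin under the first srf-3 intron fused to a minimal pes-10 promoter. Check both tissues again, since confinement with that driver has only indirect support.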